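Can an empty package make cells grow? The lipid-protein disks used to bring signalling proteins to mouse blood progenitors can raise cell numbers with nothing aboard, for unknown reasons. Compare loaded disks with buffer, and the cargo collects the credit.

In flies, overproducing a protein in clock cells can shift activity between day and night. Unrelated proteins can too, possibly through the strain of making them, which parental controls never bear. In each case, the control lacks the machinery as well as the message.

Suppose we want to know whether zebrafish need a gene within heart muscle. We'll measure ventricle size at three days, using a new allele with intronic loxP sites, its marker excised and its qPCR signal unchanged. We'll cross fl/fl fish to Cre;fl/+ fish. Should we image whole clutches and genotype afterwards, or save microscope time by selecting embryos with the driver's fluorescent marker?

Our machinery is the engineered allele. Selection leaves only Cre;fl/fl and Cre;fl/+, and only the latter have an unedited copy. Any recessive harm from the insertions, even in blood vessels, would be credited to deletion in heart muscle.

In mice, a floxed allele can be almost dead before Cre arrives, with intronic sites, no cassette and unremarkable qPCR. In fish that's a suspicion, so image whole clutches. Measure all four genotypes at the same stage, and stain for the protein. You can place the requirement in heart muscle if Cre-negative homozygotes retain protein and normal ventricles while their Cre-positive counterparts lose both, provided Cre;fl/+ ventricles are normal.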